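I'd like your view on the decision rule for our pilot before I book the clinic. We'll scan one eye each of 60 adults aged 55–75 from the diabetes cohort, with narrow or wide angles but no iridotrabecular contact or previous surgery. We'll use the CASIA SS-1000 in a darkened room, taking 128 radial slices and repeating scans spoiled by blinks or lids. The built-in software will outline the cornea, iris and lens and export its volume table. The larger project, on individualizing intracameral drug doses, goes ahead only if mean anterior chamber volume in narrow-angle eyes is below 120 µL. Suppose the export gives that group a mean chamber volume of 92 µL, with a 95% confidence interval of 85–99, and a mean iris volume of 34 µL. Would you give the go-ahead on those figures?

Our whole confidence interval lies below 120 µL, so sampling error is not the worry. The true mean would have to be about 30% above the measured 92 µL to reverse the decision. Let's ask what could produce a bias that large, since a narrow interval would not reveal it.

We might blame missing data or a hidden angle, but we have 128 radial slices, repeat spoiled scans and exclude iridotrabecular contact. Small errors in tracing a narrow recess involve little fluid. Darkness changes the pupil and iris shape, but it standardizes our measurement and is unlikely to shift chamber volume by 28 µL. Diabetes and age may influence lens thickness, which limits how widely we generalize without invalidating the result for this cohort.

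The iris figure deserves a closer look, because 92 plus 34 is 126, which crosses our threshold. Should we add them? The anterior chamber is the fluid space behind the cornea and in front of the iris and the lens within the pupil. Iris tissue lies outside that space, and an injected drug does not gain 34 µL of aqueous from it. Nor should we add the posterior chamber, which may matter to later dosing models but is not what our rule names.

So everything rests on the exported number representing that fluid space. We could be wrong if the software had subtracted the iris from a volume that already excluded it. We can compare what it outlines with our definition, though: it traces the cornea, iris and lens, exactly the boundaries we need, and reports iris volume separately. Nothing suggests a double subtraction, and 92 µL is anatomically reasonable for older eyes with narrow angles, so the fact that the sum passes 120 is no evidence of a fault.

Yes, on those figures we should give the go-ahead, and we can book the clinic with the rule unchanged. We can be highly confident that such a result meets it.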